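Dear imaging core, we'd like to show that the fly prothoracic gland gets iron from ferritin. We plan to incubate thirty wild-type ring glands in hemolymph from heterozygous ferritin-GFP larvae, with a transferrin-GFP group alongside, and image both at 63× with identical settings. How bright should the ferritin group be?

Your comparison treats protein brightness as a measure of payload, which shortchanges whichever protein carries more per label. Transferrin brings about one GFP per iron atom, and your ferritin probably about one per thousand. Its tag may also impede uptake. Neither explanation is proven, but expect visible transferrin and quite possibly no ferritin signal, which would wrongly suggest that only transferrin contributes.

We suggest measuring delivery in AGBE-knockdown glands, which lack usable iron but move vesicles normally. Culture them for 24–48 hours in Schneider's medium, alone or with hemolymph from iron-fed or chelator-fed donors. We can image their red fluorescence while you measure Alas by qPCR, since both drop when iron arrives. Credit ferritin only if rescue depends on iron-fed donors, remains after confirmed transferrin-1 depletion, and cannot be copied with free iron.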